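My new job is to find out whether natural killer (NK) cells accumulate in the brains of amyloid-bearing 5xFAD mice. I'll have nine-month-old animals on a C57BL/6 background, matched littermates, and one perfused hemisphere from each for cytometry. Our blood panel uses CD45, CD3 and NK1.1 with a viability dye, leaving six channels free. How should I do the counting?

If I reuse that panel, I'll be trusting a label among cells it wasn't chosen to discriminate. Anything else that takes the label will be added to my target, and its changes will look like my target's changes. I remember that calcein, used to follow bone mineral in zebrafish, also enters dead skin caps on the jaw, whose shedding and regrowth imitate mineral loss and gain.

My candidates for the extra signal are reactive microglia. They'll be concentrated in the diseased group, so I could report an infiltration that never happened.

There is a specific reason to wonder. In symptomatic SOD1-G93A cord, microglia and CD45-high F4/80+ myeloid cells can be NK1.1-positive, with raised microglial Klrb1c pointing to real expression. There, a bigger gate needn't mean more lymphoid cells of any kind. That's another disease, and labs' findings are inconsistent, so for amyloid brain I have only a suspicion.

To settle it, I'll add CX3CR1, F4/80, NKp46, CD49b and CD49a. I'll assign microglia, macrophages and lymphocytes first, then read NK1.1 against each one's own background. Only nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells will enter my NK count, with CD49a distinguishing type 1 innate lymphoid cells.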